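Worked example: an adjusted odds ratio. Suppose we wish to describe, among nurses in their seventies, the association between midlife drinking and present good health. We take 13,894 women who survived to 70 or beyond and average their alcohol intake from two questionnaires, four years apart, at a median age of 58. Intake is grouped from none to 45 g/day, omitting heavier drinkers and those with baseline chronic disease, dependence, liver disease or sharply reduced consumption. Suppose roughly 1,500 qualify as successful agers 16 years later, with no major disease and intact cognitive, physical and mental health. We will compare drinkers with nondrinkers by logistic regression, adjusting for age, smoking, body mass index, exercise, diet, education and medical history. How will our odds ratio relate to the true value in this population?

We should first ask whether leaving out women who died before 70 biases the estimate. Drinking may well have affected who survived, and that would matter if we wanted the causal effect of alcohol on a 58-year-old's prospects. Our question, however, describes nurses who have reached their seventies. Those who died earlier are not members of that population, so their absence does not distort the association within it.

About 1,500 successful agers among 13,894 women, or 11%, provide ample information for this many covariates. As a rough guide, comparing two groups of 3,500 would give a 95% interval extending about 15% either side of the odds ratio, with wider intervals for smaller intake categories. Averaging two questionnaires also dampens random reporting error.

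With a reasonably specified model, our odds ratio should therefore lie close to the true adjusted odds ratio, within sampling error. It describes how reported midlife drinking is associated with present good health among surviving nurses who meet our criteria, which is the quantity we set out to estimate.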